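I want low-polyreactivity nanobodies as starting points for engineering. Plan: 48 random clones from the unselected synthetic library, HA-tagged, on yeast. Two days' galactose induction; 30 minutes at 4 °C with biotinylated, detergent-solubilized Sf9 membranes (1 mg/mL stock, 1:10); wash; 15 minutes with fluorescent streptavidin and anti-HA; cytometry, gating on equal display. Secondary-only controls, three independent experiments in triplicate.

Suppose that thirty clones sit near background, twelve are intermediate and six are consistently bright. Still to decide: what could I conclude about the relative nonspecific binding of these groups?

The probe comes from a single source, so a bright clone could in principle be a specific binder of an abundant Sf9 component. That would require a useful binding site to turn up by chance, since these clones have never been selected against anything. Specific binders to a given antigen are rare in naive libraries, very roughly one in a hundred thousand or fewer. Even allowing for hundreds of abundant membrane components, I would expect well under one among 48 clones, far short of six bright and twelve intermediate. Hydrophobic or positively charged loop patches are common and readily explain this spread.

Gating on equal display accounts for expression, the secondary-only controls cover binding to detection reagents, and the independent experiments establish reproducibility. I can therefore conclude that the thirty have low polyreactivity, the twelve moderate polyreactivity and the six high polyreactivity. The ranking is relative, and clones near background cannot be reliably ordered among themselves. I will take those thirty forward as engineering starting points, favoring the ones that display well.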